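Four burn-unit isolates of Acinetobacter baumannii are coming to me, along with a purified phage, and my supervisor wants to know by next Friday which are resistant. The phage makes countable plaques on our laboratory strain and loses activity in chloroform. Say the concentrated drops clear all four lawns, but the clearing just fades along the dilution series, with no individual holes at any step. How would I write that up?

The clearing never breaks into single plaques, and that is the detail that matters. Concentrated lysate can damage a lawn without producing new phage, so I cannot claim four hosts. Nor can I claim resistance, since in A. baumannii some phages that clear without plaquing do replicate on the same strain in broth. I need to measure offspring directly.

The laboratory strain makes this possible, because it can display whatever phage the burn isolates produce. All final counts go on its lawns.

On Monday I will inoculate three 6 ml LB cultures per isolate with 60 µl of overnight growth each, adding phage to 10^4 plaque-forming units (PFU)/ml. Beside them go each isolate by itself, phage by itself, and phage with the laboratory strain. The shaker stays at 180 rpm and 37°C. On Tuesday and Wednesday I pass everything 1:100 into fresh LB. On Thursday I filter the samples, since chloroform would inactivate this phage, and plate dilutions.

On Friday, leftover input can explain about 1 PFU/ml at best. Counts far beyond that and the phage-only tube mean replication in liquid, as long as the isolate by itself yields no plaques. If it yields some, a phage of its own could be responsible, so the test plaques need identifying by PCR. Amplification in one tube out of three sends me back to the original stock for a repeat, as it might be a mutant or a contaminant.

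All four could well stay negative. I would report "no infection detected" only if the phage prospered on the laboratory strain, and would otherwise look for a fault in the procedure.

Any claim about inhibiting growth needs its own experiment: ten hours of optical density at 600 nm, comparing one PFU per cell with untreated cultures and checking for misleading clumps.

I will start the overnight cultures on Sunday and base the report on Friday's counts.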